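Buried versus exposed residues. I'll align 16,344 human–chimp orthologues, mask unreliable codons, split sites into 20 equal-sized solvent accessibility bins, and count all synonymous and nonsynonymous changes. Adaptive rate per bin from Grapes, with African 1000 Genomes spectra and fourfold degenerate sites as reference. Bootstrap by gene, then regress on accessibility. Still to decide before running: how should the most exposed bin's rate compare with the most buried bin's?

Consider what a new variant experiences. In the core, its side chain must fit tightly packed neighbours every time the protein folds, so any benefit usually comes with a stability cost. On the surface, it mostly meets water and binding partners, and it can adjust an interaction while leaving the fold intact.

The allele also passes through meiosis, where biased gene conversion favours G and C regardless of fitness, which Grapes could partly mistake for adaptation. However, buried and exposed codons are interleaved within genes and share their recombination environment. Their codon compositions differ, but conversion would have to favour surface changes strongly to create the gradient, which is unlikely. Restricting to A/T and G/C swaps offers a noisier check.

Finally, today's variants are sampled from a smaller effective population than the ancestral one. That overpredicts nonadaptive divergence, especially at tolerant surface sites, so it should narrow the gap.

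I would expect the most exposed bin to have the higher adaptive rate, with a positive slope across bins. Use the rate relative to neutral divergence, omega-a, and report the difference between bins, since a buried estimate near or below zero would make a ratio unstable.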